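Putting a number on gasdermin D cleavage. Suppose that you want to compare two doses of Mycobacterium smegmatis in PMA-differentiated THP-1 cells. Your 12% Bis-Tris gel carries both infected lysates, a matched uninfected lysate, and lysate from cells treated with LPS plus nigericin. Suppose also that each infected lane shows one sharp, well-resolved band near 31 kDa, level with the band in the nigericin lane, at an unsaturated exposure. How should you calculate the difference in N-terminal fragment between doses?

Use ordinary densitometry. Draw equal boxes around the band in each infected lane, subtract local background, and divide by the loading control for that lane. The ratio of the two normalized values is the fold difference between doses.

Extra handling is needed when mycobacteria-infected THP-1 cells show their doublet at 30–32 kDa. In that case both bands react with two different gasdermin D antibodies, only the upper runs with the canonical pore-forming fragment, and the lower must be reported apart as unassigned. Size and antibody agreement cannot make that distinction.

Your blot already contains the evidence that does identify the fragment. There is one cleanly resolved band, and it co-migrates with the LPS plus nigericin product on the same gel. Whatever the reason that no second band appears, there is no other signal to separate out, and you need neither another antibody nor a new gel to assign this one. Apply the same calculation to your biological replicates, and report the result as the change in canonical gasdermin D N-terminal fragment.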